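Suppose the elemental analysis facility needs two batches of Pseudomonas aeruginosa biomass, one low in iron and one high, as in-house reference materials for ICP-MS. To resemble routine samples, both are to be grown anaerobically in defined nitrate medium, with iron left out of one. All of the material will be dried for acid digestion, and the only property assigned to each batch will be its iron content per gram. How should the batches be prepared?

Leaving out iron is appropriate for this job. It can mislead when the aim is to study a starvation response, because in at least one strain, anaerobic omission all but stops growth with scarcely any rise in PrrF or pvdS. Reports vary among laboratories, so projects of that kind should compare PrrF under omission and under treatment with the Fe(II)-binding protein calprotectin. Here, only iron content matters, and you will measure it directly.

1. Acid-wash the culture vials and digestion vessels, and use high-purity water and reagents. Stray iron is the largest threat to a low reference value.
2. Make one base medium and add 5 µM Fe to only part of it, so that the other ingredients match.
3. Wash the inoculum in iron-omitted medium to reduce carry-over.
4. Grow both batches in stoppered glass vials purged for 2 h with 5% CO2 in N2, to keep them anaerobic. Set up extra vials without iron, since their yield may be very small.
5. Harvest and wash both batches identically in trace-metal-clean solutions, so that residual medium does not count as cellular iron.
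6. Pool each batch, inactivate it by the approved local procedure, dry it to constant mass and mix thoroughly. Every portion must represent the whole.
7. Digest at least three weighed portions in trace-metal-grade nitric acid. Include blanks and a certified material to reveal contamination and poor recovery.
8. Calculate iron content as blank-corrected concentration multiplied by digest volume and any dilution factor, divided by dry mass. Record the spread so that users know the precision.

Calprotectin would add expense without serving this purpose, as it can induce starvation transcripts without significantly reducing cellular iron. Prepare the low batch by omission and label it with its measured value.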